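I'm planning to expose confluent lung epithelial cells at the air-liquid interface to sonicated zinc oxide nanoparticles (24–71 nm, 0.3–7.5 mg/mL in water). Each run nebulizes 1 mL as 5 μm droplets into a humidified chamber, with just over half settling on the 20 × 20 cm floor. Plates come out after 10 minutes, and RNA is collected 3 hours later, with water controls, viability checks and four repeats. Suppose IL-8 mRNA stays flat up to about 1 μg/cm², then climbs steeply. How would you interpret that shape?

I'll start with what reaches the cells. Just over half a millilitre across 400 cm² is about 1.4 μL/cm², equivalent to a liquid layer roughly 14 μm deep. The suspensions therefore deliver about 0.4–10 μg/cm², and the bend falls near 0.7 mg/mL.

I wonder whether droplets could leave concentrated patches, so that the curve reflects how many cells get hit. That would require about one droplet per cell or fewer. A 5 μm droplet holds about 65 fL, giving roughly 20 million droplets per cm², or 20–40 on a cell covering 100–200 μm². Their footprints cover the surface several times over, and in a humid chamber they should merge into a film. Random variation between cells would be around 20%, small against a 25-fold dose range. The droplet number also stays about the same at every dose, so patchiness can't plausibly create the bend.

Could the rise come from dying cells? Zinc oxide can be toxic towards the top of this range, but the viability checks address that, and the water controls cover the liquid load. I'd just remember that membranes can still be intact at three hours in cells that die later, so the highest doses may reflect early injury.

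I'd read the shape as a real, threshold-like cellular response to deposited zinc oxide. The likeliest explanation is that particles dissolve, at the surface or in acidic compartments after uptake, and cells initially cope through zinc binding and export. Above roughly 1 μg/cm², that capacity is exceeded, and free zinc and oxidative stress drive IL-8 transcription. I'd report this as the apparent threshold for IL-8 mRNA in these cells at three hours, since protective genes such as metallothioneins may respond lower down. The shape alone doesn't distinguish ions from particles, which a zinc-matched soluble salt exposure would help resolve.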